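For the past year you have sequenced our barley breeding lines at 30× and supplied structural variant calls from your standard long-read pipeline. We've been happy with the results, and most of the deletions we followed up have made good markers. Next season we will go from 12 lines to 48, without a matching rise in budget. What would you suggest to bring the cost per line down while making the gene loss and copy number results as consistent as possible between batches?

We'd suggest about 15× per line, with all 48 genotyped against one shared variant set. Inbred lines need less depth because most variants are homozygous. First, we would downsample your existing 12 to 8×, 10× and 15× and check recovery of your validated markers and copy number calls. Even 15× doubles last year's total data, whereas 8× keeps it about level.

For consistency, we would:

- Keep extraction, read length, chemistry, reference and software versions fixed, and reprocess last year's data to match.
- Barcode and pool lines across flow cells, mixing families between batches and repeating one control line in each.
- Estimate gene copy number from normalised depth as well as breakpoints, because structural variant callers often miss changes in tandem arrays. Some also miss very large gains or losses even at 30×, so we would check last year's calls against depth before using them as the benchmark.
- Report each gene as present, absent or uncertain, so that low coverage is never scored as loss.
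- Include barley pangenome sequences, since genes missing from Morex are otherwise invisible.

If the 48 descend from a few parents, the cheaper route is to sequence only those parents deeply with long reads and genotype the progeny with 5 to 10× short reads, at some cost in resolving complex loci. For a handful of known genes, KASP or ddPCR is cheaper still.

Send us the pedigrees, priority genes and budget, and we can cost both designs.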